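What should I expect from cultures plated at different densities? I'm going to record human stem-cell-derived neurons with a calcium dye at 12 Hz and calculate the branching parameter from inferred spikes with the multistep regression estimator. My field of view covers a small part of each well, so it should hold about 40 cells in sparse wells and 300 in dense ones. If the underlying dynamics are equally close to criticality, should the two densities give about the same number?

Best answer: They might, but the sparse wells could read lower even with identical dynamics. Despite this estimator's reputation for coping with subsampling, its m falls as neurons are dropped from calcium recordings of the larval zebrafish habenula. A simulated lattice also gives underestimates when spikes from a small, fixed group of cells are summed into slow frames. With your dye and cultures, that is a risk to test, and I wouldn't import a safe cell number from either system.

Within each well, repeatedly choose random groups of cells, refit m, and graph the mean against group size. Try 10, 20, 30 and 40 everywhere, adding 80, 160 and the full set in dense wells.

If the dense wells give the same answer from 40 to 300 and the sparse curves have levelled off too, keep all your cells. If the curves keep climbing, regard m as a possible lower bound. I'd first try comparing every well at about 40 cells, averaged over draws, then at a couple of smaller counts. Matching can leave some bias, so publish it with the all-cell result, and interpret a density effect only if it survives.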